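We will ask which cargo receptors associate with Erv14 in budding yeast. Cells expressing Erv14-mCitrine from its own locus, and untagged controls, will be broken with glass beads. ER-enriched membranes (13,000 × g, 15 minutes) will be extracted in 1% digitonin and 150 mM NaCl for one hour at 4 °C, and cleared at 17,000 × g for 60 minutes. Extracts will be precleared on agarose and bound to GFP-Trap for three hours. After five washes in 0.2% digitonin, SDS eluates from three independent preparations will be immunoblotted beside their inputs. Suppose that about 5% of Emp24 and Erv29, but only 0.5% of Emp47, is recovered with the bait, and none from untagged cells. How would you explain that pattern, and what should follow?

The pattern suggests that Erv14 associates preferentially with Emp24 and Erv29, directly or within larger assemblies, and only weakly with Emp47. Reciprocal pull-downs should come next.

Recovery is measured against each protein's own input, so abundance and antibody sensitivity do not explain the tenfold difference. The untagged controls exclude binding to the beads. A few percent is reasonable for receptors that meet transiently during ER export. Emp47 resides largely in the Golgi, so less of it may encounter Erv14.

The clearing spin is gentler than ultracentrifugation and could leave small membrane fragments that carry bystanders. An hour of clearing after 1% digitonin, followed by five detergent washes, makes wholesale carryover unlikely, and the selective recovery points the same way. Probing the existing eluates for an abundant, unrelated ER membrane protein would show where background lies and whether the Emp47 signal exceeds it.

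After reciprocal confirmation, test Erv29 recovery in an emp24 deletion, and vice versa, to learn whether either association depends on the other receptor.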